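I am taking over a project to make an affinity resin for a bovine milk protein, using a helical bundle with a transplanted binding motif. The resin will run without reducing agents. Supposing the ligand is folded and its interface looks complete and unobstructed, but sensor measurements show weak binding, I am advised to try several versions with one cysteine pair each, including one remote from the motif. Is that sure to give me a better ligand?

No, a better ligand isn't guaranteed. But yes, a remote disulfide really can rescue binding. In a designed three-helix bundle, one far-end pair can deliver more than a tenfold gain in apparent affinity and outdo pairs at the motif, with a parent already melting around 70°C. Whether that carries over to my milk-protein ligand is something I have to measure.

If I skip the scan, I keep a weak ligand. If I try only nearby sites or choose by heat resistance, I risk passing over the best version.

I'll pick pairs at bonding distance throughout the bundle, one per construct, without touching contact residues. One must connect the far ends of the motif-carrying helices through scaffold positions alone. Each monomer gets purified, checked on a non-reducing gel and titrated beside the parent. The natural partner goes in too, and if it fails I'll sort out the assay first.

Should nothing improve, I'll verify bond formation and then change sites or redesign. Otherwise I'll confirm the gain in solution, rerank there if it disappears, and couple the best ligand to the resin.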